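Dear student,

A plateau can fool you into thinking that a treatment has no more to offer. EDTA accelerates NADPH production in cyanobacterial membranes by removing part of ATP synthase, but also dislodges the antennae that gather light. In dim light, the gain levels off because one effect offsets the other.

Immunologists face something similar when they free macrophages from plastic by long, warm digestion with Accutase. Staining of the surface protein CD11b falls, probably because it is cut too. Each treatment takes more than was intended, leaving the sample looking naturally poorer.

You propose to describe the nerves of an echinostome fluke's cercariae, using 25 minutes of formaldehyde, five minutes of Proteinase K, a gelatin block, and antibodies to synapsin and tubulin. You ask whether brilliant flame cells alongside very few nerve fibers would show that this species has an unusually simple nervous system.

Your evidence, too, must come through a stripping step, and the hardiest structures say little about what else survived. The body covering is your intended target, while neural epitopes may go the way of CD11b. You could end up describing damage as anatomy. Antennae can be restored afterward, but epitopes have to be preserved.

In schistosome cercariae, Proteinase K weakens synapsin staining, probably by cutting the epitope, and even brief exposure often removes neural tubulin labeling while leaving flame cells bright. What resembles poor penetration can therefore be loss. For your species this is only a suspicion, so test it. Fix a batch for 2 hours in 4% formaldehyde and permeabilize for 20 minutes in 1% SDS in PBS. Digest only half, then compare the halves structure by structure at identical settings. If the undigested animals show more nerves, base your description on them.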